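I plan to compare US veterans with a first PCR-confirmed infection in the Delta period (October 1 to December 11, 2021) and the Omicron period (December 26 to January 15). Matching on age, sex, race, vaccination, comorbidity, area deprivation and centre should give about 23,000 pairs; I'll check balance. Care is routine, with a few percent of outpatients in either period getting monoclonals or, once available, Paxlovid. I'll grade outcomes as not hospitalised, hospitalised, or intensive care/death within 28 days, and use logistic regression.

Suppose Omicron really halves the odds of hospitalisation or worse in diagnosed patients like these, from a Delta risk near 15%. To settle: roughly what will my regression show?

Expect an odds ratio near 0.5 for hospitalisation or worse, with a 95% confidence interval of roughly 0.47–0.53.

Halving Delta odds of 0.176 gives 0.088, an Omicron risk of about 8%. That means roughly 3,450 versus 1,870 events, enough for a precise estimate.

Could unequal treatment shift this? Even if an extra 3% of one group received a drug preventing 80% of admissions, its events would fall by only about 2.4%, or about 5% if recipients had double the usual risk. The odds ratio would move by about 0.03 at most. Treatment is too uncommon in either period to create or hide a halving.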